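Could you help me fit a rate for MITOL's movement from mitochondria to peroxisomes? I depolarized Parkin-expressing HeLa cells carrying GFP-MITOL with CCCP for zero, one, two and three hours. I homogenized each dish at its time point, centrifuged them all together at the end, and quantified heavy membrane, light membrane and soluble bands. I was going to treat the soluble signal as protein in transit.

Please collect new samples before fitting. Much of your apparent transit pool could be MITOL that left the membranes after homogenization. Your earliest lysates also waited longest, which could distort the curve.

1. Process each harvest immediately on ice, with NMS-873 in the homogenization buffer at a trial dose of 10 µM. This targets p97/VCP, which may go on removing MITOL in the lysate. Giving it to live cells would suppress the movement you are timing.
2. Prepare a vehicle counterpart at every time point, as the compound's benefit has not been separated from that of the spins.
3. Take the postnuclear supernatant through 3,000 × g and 100,000 × g. Blot matching cell equivalents for MITOL, TOM20, PMP70 and LDH, and verify recovery against input.
4. Plot second pellet/(first pellet + second pellet). This tracks peroxisomal enrichment rather than absolute transfer, because some peroxisomes sediment in the first pellet.
5. Track soluble/(soluble + both pellets) separately. If the inhibitor reduces it, suspect release in the tube. Model a cytosolic intermediate only with support from live imaging.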